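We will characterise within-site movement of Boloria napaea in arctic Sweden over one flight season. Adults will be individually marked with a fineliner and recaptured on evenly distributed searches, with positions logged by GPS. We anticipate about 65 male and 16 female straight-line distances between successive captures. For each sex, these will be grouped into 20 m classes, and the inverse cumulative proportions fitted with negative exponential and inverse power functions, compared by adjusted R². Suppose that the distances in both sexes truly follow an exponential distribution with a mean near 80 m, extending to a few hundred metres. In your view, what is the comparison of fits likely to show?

Let's draw what each function expects. An exponential gives a straight line when we plot log proportion against distance, while a power function gives one against log distance. This method grew out of butterfly mark-recapture work, and it relies on distances spanning enough range to reveal curvature. With a mean of 80 m, about 78% of moves reach 20 m, 37% reach 80 m, 14% reach 160 m and 5% reach 240 m. We have a range of more than tenfold, and the log-log plot bends clearly downwards.

Could the 20 m classes decide the winner? Cumulative proportions are exact at the class boundaries, so binning merely chooses where we read the curve. We would need classes comparable to the mean, leaving three or four points, to lose much of the shape. Ours are a quarter of the mean and give roughly 10 to 18 points. GPS errors of a few metres are also small on that scale.

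The method also needs enough moves to define the tail. Our 65 males should supply about nine beyond 160 m, whereas 16 females supply about two. One unusually long female flight could flatten the tail and narrow or reverse the ranking. That is possible, but it is the less likely outcome. Cumulative points also share observations, so both fits will look flattering, and their R² difference is descriptive.

We should therefore expect the negative exponential to win in both sexes, clearly for males and less securely for females. As rough estimates on the usual log-transformed fits, adjusted R² should be 0.95 or more for males and 0.9 or more for females, against about 0.75 to 0.9 for the power function. The exponential slope should be near −0.0125 per metre, with roughly 25% or more uncertainty for females.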